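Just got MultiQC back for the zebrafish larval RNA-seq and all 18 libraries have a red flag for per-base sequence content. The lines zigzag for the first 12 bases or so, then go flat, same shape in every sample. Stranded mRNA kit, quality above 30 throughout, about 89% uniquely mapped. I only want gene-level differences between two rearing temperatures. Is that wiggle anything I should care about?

No, that wiggle is normal for RNA-seq. The random hexamers used to make cDNA don't prime perfectly randomly, so the first 12 or so bases have a skewed composition. FastQC expects an even base mix along the read and flags nearly every library made this way. Yours all have the same shape, so the bias applies equally to both temperatures, and your quality scores and 89% unique mapping are good.

Leave those bases on. They're real transcript sequence, and trimming them shortens the reads without changing which fragments were captured.

Go ahead with gene counts and DESeq2 or edgeR. When counting, make sure the strand setting matches your kit. Most stranded mRNA kits are reverse stranded (-s 2 in featureCounts), and choosing the wrong direction will lose most of your assigned reads. Then look at a PCA, and include clutch in the model if clutches were split across temperatures.

When you interpret the hits, remember that warmer larvae develop faster, so if you sampled at the same age, some differences will reflect developmental stage.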